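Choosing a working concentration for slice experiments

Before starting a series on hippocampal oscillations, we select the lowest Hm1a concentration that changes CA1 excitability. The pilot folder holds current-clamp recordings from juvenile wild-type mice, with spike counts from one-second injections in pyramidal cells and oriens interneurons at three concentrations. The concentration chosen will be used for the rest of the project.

Base the choice on synaptically evoked spikes. Step counts can stay flat at an active concentration, probably because somatic current bypasses dendritic amplification, so the pilot could push you toward too much drug.

1. Hold cells near −60 mV with at most 50 pA. Omit synaptic blockers to keep the circuit working.
2. Set Schaffer collateral shocks to evoke four to six spikes in ten trials at 1 Hz. Here a few millivolts decide whether the cell fires.
3. Add drug and repeat without touching the intensity. This matters most, because retuning would cancel the probability change you want to measure.
4. Score both cell types. Pyramidal probability should also rise despite intact inhibition, so such a rise does not by itself indicate overdosing.
5. Run vehicle on the same schedule, since probability drifts, and watch the fiber volley and field EPSP slope for altered input.
6. Choose the lowest concentration whose group increase clearly exceeds vehicle. Include 50 nM as a reference, because these expectations rest on that concentration and others need testing.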